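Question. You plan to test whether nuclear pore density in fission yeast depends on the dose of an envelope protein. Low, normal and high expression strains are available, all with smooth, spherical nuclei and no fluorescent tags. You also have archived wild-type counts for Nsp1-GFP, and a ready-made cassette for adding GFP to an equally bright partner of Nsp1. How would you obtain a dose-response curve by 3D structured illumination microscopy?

Model answer. Altering an envelope protein raises fears of lobed nuclei whose area is hard to estimate, but these nuclei are spherical.

The tempting economy is to borrow one point on the curve from data collected with another tag. Points form a meaningful curve only if they share a scale, and a different tag can displace a point regardless of the biology. With the archive supplying the normal dose, a flat response could become a peak or a trough, suggesting that too much and too little protein cause the same defect.

The nucleoporin chosen reproducibly affects pore counts in this organism. Why is unknown, and an equally bright partner cannot be assumed to inherit Nsp1's baseline. I would use the cassette in all three strains, and first measure the newly tagged normal strain over independent replicates beside the Nsp1-GFP strain. Every subsequent experiment would contain all three doses, scored at one cell cycle stage with the same settings. I would divide each density by that experiment's normal-dose mean and plot those ratios, leaving the archived counts off the curve.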